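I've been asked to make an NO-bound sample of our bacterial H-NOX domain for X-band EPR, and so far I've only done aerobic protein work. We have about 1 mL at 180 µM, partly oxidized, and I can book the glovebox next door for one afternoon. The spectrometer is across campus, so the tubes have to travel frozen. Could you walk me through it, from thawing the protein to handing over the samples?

I'd reduce with dithionite, desalt, and add NO from DEA NONOate, which is easier to handle than gas. Allow three hours for four tubes at roughly 100 µM.

The day before, degas 100 mL of buffer (50 mM HEPES, 150 mM NaCl, 10% glycerol, pH 7.5) and leave it in the box with your plastics and labeled 4 mm quartz tubes. Ask the owner for an antechamber lesson and permission to use NO.

Thaw the protein on ice, spin it, and record a UV-visible spectrum. Pass argon over it for 15 minutes and bring it in sealed, using purge cycles. Add fresh dithionite to 5 mM for 20 to 30 minutes, looking for a Soret near 430 nm. If yours is an oxygen-binding H-NOX, it may need longer. Remove the dithionite, which consumes NO, on a G-25 column washed thoroughly with anaerobic buffer, collecting about 1.5 mL of colored eluate.

Dissolve the NONOate at 25 mM in cold, anaerobic 10 mM NaOH and add it to 0.25 mM. Cap with little headspace and leave for 45 minutes at room temperature, about three half-lives. Check an aliquot in a sealed cuvette, expecting about 399 nm for five-coordinate nitrosyl or 420 nm for six-coordinate. If a 430 nm shoulder remains, repeat the dose. PROLI NONOate works within a minute if time is tight.

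Load 250 µL per tube with a long needle, including a buffer-plus-donor blank. Cap, bring them out, and freeze immediately in liquid nitrogen, lowering slowly from the bottom so they don't crack. Transport them in a dry shipper or vented dewar. Liquid nitrogen trapped inside can burst a warming tube, so keep the tops above the liquid, wear eye protection, and remove caps before thawing.

Give the operator the concentration, buffer and optical spectrum, and suggest starting at 77 K, 1 mW and 3 G modulation. Five-coordinate nitrosyl shows a sharp triplet near g = 2.01.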